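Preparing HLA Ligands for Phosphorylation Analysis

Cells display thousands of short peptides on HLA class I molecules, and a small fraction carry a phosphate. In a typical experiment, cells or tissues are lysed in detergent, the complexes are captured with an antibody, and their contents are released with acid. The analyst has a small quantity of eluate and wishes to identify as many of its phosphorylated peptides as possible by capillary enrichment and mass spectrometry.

Many HLA phosphopeptides are hydrophilic, whereas the detergents and polymers that suppress their ionization bind well to reversed-phase media. Conventional C18 desalting can therefore lose analyte while concentrating contaminants. Hydrophilic interaction chromatography (HILIC) retains the peptides and lets much of the contamination pass.

The dried eluate is dissolved in 10 µL of 200 mM ammonium formate and diluted with 90 µL acetonitrile. It is applied to a rinsed tip holding 10 µL polyhydroxyethyl aspartamide, equilibrated in 90% acetonitrile with 20 mM ammonium formate (pH 3). A 100 µL wash with that solvent precedes two 100 µL elutions with 50% acetonitrile/0.2% acetic acid.

Two precautions protect the subsequent iron affinity enrichment. Benzonase (100 U/mL) and MgCl₂ (2 mM) are included at lysis because co-purified DNA obstructs capillaries. After cleanup and thorough drying, carboxylates are esterified in a fume hood with two 15-minute treatments of anhydrous 3 M methanolic HCl. Longer exposure promotes side reactions.

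The advantage for phosphopeptides specifically is not established, and clean preparations may gain little. Dividing a sample between both cleanups provides a check.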